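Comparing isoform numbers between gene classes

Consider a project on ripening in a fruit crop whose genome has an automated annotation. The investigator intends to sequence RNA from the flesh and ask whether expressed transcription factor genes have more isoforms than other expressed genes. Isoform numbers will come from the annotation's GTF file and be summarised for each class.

First count the distinct transcript identifiers for every gene in the complete, unfiltered GTF, and tabulate how many genes have each count. Inspect the upper end. Counts in Ensembl's Atlantic salmon annotation (Ssal_v3.1, release 112) stop at ten. That does not establish a ceiling in any plant, but it is a reason to look, because a mean treats every count as exact.

A tail that thins smoothly to a few isolated high values needs no special handling, and all genes can be analysed as usual. An abrupt stop or a pile-up at the maximum calls for a search of the pipeline documentation for a limit, or a check on whether the same genes have more transcripts in an independent annotation.

Where there is a ceiling, proceed as follows.

1. Read the maximum as "this many or more". If a cap is responsible, a class's mean is lowered by the fraction of its genes at the cap multiplied by their average number of omitted isoforms. The annotation reveals only the fraction.
2. Build the background from genes that passed the same filters as the transcription factors.
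3. Try a permutation Wilcoxon test stratified by expression. Rank the counts with ceiling genes tied at the top, shuffle class labels among genes of similar expression, and compare the observed rank sum with the shuffled ones.
4. Repeat without ceiling genes in either class to see whether the conclusion depends on them. Exclusion has not been shown to reduce bias, and the resulting lower means describe only genes below the ceiling. Retain these genes in the expression analysis itself.

Describe the outcome as a comparison of annotated transcripts, which do not establish how many isoforms the fruit produces. Keep any ceiling genes in the figure, in an open-ended final bin, and state the share of each class that it holds.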